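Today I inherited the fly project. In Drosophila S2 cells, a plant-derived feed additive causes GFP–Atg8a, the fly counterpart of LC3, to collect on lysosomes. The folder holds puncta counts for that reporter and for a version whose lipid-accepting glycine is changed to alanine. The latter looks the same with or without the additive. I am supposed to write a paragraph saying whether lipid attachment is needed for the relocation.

Writing "lipidation is required" today could get the answer backwards. These cells contain native, lipidated Atg8a, which might crowd out a mutant that is otherwise able to bind. Human LC3–G120A can remain diffuse in normal cells yet be recruited once ATG5 is gone. That evidence is limited, competition is unproven, and I will have to find out whether flies behave similarly.

I need an Atg5-null line, with a blot showing no lipidated Atg8a even when lysosomal degradation is blocked. Each construct goes separately into null and parental cells, followed by solvent, additive, or starvation as a control. My measure will be additive minus solvent puncta within each combination. Aggregates of the fly p62 protein could raise the null baseline, so I also need a lysosomal marker.

Relocation of both constructs in null cells would make lipidation dispensable. Relocation of neither, with lysosomes still present, would support dependence. Relocation of only the normal construct would send me looking for leftover lipidation.

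For now, I will write that the mutant was not recruited in cells containing lipidated Atg8a, and that the requirement remains open.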